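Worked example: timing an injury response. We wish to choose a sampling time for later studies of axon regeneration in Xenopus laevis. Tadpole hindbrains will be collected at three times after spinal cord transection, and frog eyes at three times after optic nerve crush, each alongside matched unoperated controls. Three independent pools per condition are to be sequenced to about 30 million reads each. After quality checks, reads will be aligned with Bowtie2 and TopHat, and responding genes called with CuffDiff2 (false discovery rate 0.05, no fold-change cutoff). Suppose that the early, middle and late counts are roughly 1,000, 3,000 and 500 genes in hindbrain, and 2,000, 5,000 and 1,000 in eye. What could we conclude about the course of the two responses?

Each count starts as RNA from a whole hindbrain or eye, in which the injured neurons are a minority. Their changes are diluted by uninjured cells and mixed with those of glia and immune cells, while RNA out in the severed axons is largely left behind. The counts therefore describe the tissue's response. Dilution could substantially affect a comparison between eye and hindbrain, but much less a comparison of times within either, and matched controls account for ordinary development.

The RNA then becomes reads, some of which align to both of the duplicated gene copies in X. laevis. The copies usually differ enough to be distinguished, and the remaining ambiguity applies at every time. It may blur which copy responded, but it is unlikely to create a peak.

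Finally, CuffDiff2 scales the libraries and turns differences into significance calls, leaving small or noisy changes uncounted. Could its normalisation or test produce the pattern? Another method would certainly change the totals and some borderline genes. To remove the peak, however, it would have to erase a 2.5- to 3-fold excess over the early counts and a five- to sixfold excess over the late ones. That would take markedly different noise or a large scaling error at particular times, in both tissues. With equal replication, similar depth and satisfactory quality checks, nothing suggests either.

You can reasonably conclude that both responses are under way early, are broadest at the middle sampling time, and have substantially subsided by the late one. The middle time is the sensible choice in each tissue for capturing the most responding genes, although the true maximum could lie between samples and the initiating events may come earlier. The larger eye counts do not by themselves show a stronger neuronal response, and similar time courses need not involve the same genes.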